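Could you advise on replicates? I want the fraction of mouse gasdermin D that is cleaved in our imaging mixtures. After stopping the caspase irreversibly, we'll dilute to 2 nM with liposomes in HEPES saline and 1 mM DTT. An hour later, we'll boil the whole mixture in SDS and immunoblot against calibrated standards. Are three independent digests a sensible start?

People usually worry about nonlinear blot signals, but your standards handle that.

The huge excess of one additive did catch my eye, since abundance magnifies weak side effects. A sterol stabiliser can likewise keep a purified ion channel plugged, probably by displacing its activator. Your DTT could reduce stable membrane binding of nanomolar gasdermin D. Reports conflict, so anyone counting bound spots should omit it and check density against a 1 mM sample before sizing them.

To mislead you, though, that loss needs a readout that distinguishes bound protein from free. You load both, and cleavage has ended before any membrane appears. Keep your buffer, run the three digests, and report the mean cleaved fraction with its spread.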